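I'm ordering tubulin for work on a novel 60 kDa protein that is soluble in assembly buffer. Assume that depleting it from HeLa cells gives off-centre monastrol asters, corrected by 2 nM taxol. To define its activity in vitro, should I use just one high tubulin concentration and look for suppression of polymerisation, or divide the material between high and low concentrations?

Your first design lets an indirect phenotype decide which kind of activity to look for. If that phenotype can arise from either of two contrary activities, a follow-up tuned to one may overlook the other.

Looking for suppression assumes that rescued asymmetry marks the loss of an inhibitor. It can also mark the loss of a protein that builds and stabilises microtubules. With controls already polymerising vigorously, you might miss that stimulation and dismiss the protein as inactive. Why the asters behave this way is unknown, and other groups' results are mixed, so check both possibilities.

Divide the material, since the asters implicate your protein in spindle dynamics without giving a direction. Use 1 µM protein and 1 mM GTP at 37 °C. For promotion, choose a concentration within 2.5–5 µM tubulin at which buffer and BSA controls don't assemble. For inhibition, use enough that they do. Read absorbance at 340 nm and inspect the products, because aggregates also scatter light. Settle on a role once spindle regrowth after an hour on ice points the same way in cells.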